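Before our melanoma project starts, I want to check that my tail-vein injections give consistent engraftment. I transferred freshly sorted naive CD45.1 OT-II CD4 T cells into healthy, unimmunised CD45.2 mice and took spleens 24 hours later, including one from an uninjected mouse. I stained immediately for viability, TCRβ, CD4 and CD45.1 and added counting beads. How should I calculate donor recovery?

The standard approach is to gate CD4+ T cells and then the congenic marker, and its weakness is that it misses any donors lacking CD4. That matters when activated cells spend days with persistent antigen, as in a tumour, where a large, more cytotoxic CD4-negative population can appear. Your cells were naive, spent one day in hosts without their antigen and were stained without stimulation. The standard gate is appropriate.

Select live singlets, then TCRβ+ CD4+ cells, then CD45.1+ events. Position the last boundary using the uninjected spleen and apply it to every mouse.

Donors per tube equal donor events divided by bead events, multiplied by the number of beads added. Divide by the fraction of the spleen stained to obtain donors per spleen. Divide that by the injected number and multiply by 100 for percent recovery.

Compare recovery across mice, expecting it to be well below the full dose because cells also settle elsewhere. For an unusually low value, review your injection and tissue-processing notes.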